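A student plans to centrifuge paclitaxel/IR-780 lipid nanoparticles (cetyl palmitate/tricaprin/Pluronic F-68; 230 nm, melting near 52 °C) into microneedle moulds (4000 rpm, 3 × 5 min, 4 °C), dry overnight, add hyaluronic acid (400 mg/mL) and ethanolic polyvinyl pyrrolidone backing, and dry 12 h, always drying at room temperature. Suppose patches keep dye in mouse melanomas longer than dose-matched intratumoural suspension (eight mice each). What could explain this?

The most likely explanation is that the patch deposits the particles in many small, slowly dispersing depots, whereas an injection delivers them in a liquid bolus, part of which escapes quickly.

Tumours have high interstitial pressure and little room for extra fluid. An injection raises that pressure further, driving suspension back along the needle track, through tissue clefts and towards vessels and surrounding lymphatics. Microneedles add almost no fluid, so there is little flow to carry the particles away. As the needles dissolve, concentrated hyaluronic acid forms a viscous layer that further slows early dispersal. IR-780 is lipophilic and tends to stay with the lipid or nearby cell membranes, so retaining the particles also retains the dye.

One might wonder whether fabrication fuses the particles into larger masses that simply clear more slowly. Extensive fusion is unlikely, because spinning at 4 °C and drying at room temperature keep them roughly 25–50 °C below their melting point. The centrifugal force is modest for particles this small, Pluronic F-68 provides a steric coating, and the ethanol arrives only with the backing. Drying may leave some clusters, but particles of 230 nm already diffuse very poorly through tumour matrix. Their early loss depends mainly on fluid flow, so modest clustering would change little compared with removing the injected bolus.

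With matched doses and eight mice per group, a consistently slower decline in tumour signal would therefore support the patch as a better way of keeping this formulation in place. Plotting each mouse's signal relative to its own starting value would show where the advantage arises. An early gap followed by parallel curves would point to reduced leakage, while continued divergence would suggest slower release from the depots as well.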